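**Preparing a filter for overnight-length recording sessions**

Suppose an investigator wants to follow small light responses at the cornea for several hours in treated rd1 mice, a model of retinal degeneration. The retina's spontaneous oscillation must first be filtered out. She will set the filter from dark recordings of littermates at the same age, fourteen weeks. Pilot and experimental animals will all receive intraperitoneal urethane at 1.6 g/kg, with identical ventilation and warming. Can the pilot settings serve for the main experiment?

The spectrum of the corneal oscillation in adult rd1 mice depends on the anaesthetic. Urethane produces a sharp peak near 7-8 Hz, about 1 Hz across, while ketamine/xylazine produces a broad one at roughly 10-15 Hz, about 5 Hz across. Trouble therefore arises when settings obtained under one drug are applied under the other. A filter built from urethane data lies below most of the ketamine/xylazine rhythm and is too narrow to contain it.

Here the pilot and the experiment share one urethane protocol, and the mice are the same age. The pilot thus measures the rhythm in the state in which it must be removed. Which anaesthetic better resembles wakefulness is an open question, but either answer leaves this filter unchanged. A ketamine/xylazine group would contribute nothing to its design.

The investigator should proceed in the ordinary way. She averages the spectra of five-second dark epochs, fits log power as a background plus Gaussian peaks, and sets the filter around the pilot animals' peaks. She then uses those settings for the main experiment.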